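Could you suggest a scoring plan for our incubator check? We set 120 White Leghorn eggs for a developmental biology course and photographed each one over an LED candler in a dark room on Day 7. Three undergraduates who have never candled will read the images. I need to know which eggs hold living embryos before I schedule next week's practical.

Candling images form when light crosses the shell and blood absorbs some of it, leaving dark lines. Pigmented or spotted shells can hide those lines, making air-cell border sharpness the better cue. Leghorn shells are white, so score vessels as usual.

Show your students reference images, then have them independently mark branching vessels around an embryo as alive, a blood ring or collapsed network as dead, and a clear egg as infertile or dead very early. Retake poor photographs, and candle doubtful eggs again two days later before discarding them.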